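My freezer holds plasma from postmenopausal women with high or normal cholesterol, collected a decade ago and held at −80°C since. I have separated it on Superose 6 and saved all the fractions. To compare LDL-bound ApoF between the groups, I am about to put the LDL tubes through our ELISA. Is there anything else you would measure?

Yes, assay every tube from before LDL until past albumin. During long storage, most ApoF leaves LDL and emerges at about 96 kDa, so the LDL tubes alone will hold very little. Find that region with size standards, sum concentration times volume within each peak, and report **(LDL-peak ApoF + 96 kDa-peak ApoF) / plasma volume loaded**. Exclude the apparently stable, HDL-associated 470 kDa peak. This reconstruction rests on limited evidence, so check that fresh plasma shows no 96 kDa peak on your columns.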